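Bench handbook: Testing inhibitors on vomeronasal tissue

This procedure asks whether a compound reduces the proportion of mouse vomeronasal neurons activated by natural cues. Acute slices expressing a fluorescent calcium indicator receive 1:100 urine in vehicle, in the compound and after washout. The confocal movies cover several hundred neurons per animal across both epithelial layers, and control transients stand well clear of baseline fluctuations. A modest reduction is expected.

The readout is a count of clearly fluorescing cells. Urine's few-picoampere currents are a problem when measuring fractional block under voltage clamp, where the steroid E1050 gives far larger signals. No current is measured here, so proceed normally.

1. Keep urine, because it recruits many neurons in both layers.
2. Apply one response threshold throughout, so that conditions are comparable.
3. Compare responding fractions within each animal, because its cells are not independent replicates.
4. Confirm recovery after washout, since bleaching or rundown can mimic inhibition.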